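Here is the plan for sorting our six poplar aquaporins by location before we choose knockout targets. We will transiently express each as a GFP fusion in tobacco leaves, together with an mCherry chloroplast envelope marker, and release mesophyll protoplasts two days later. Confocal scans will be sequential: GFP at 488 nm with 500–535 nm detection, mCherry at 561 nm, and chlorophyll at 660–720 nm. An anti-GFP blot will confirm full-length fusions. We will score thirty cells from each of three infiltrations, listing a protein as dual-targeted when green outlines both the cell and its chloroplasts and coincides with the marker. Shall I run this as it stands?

The scoring rule assumes that green light at a chloroplast comes from GFP. Sequential scanning limits crosstalk from mCherry, the marker locates the envelope, and the blot shows an intact fusion, but none of them identifies the emitter. That would matter little for a bright plasma membrane in a cell without chloroplasts. Here the decisive signal sits on a strongly autofluorescent organelle.

Chlorophyll's red emission peak makes the green window seem safe, and argument alone would not reveal otherwise. Limited experimental evidence indicates that, at 488 nm excitation and 500 to 535 nm detection, chloroplast autofluorescence can form a green outline. It overlaps an envelope marker and persists at higher resolution, so a plasma membrane protein can appear dual-targeted.

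The plan should therefore not run unchanged. Measure fluorescence lifetime at the rims, using clear plasma membrane GFP, typically 2 to 3 ns, and the usually shorter-lived chloroplast interior as references. Without lifetime hardware, use spectral unmixing against GFP and unlabelled chloroplasts. Include GFP-free protoplasts at identical power, gain and display settings to show your own background.

Only a rim shown to be GFP should go forward to the marker comparison. Any other should be recorded as possible autofluorescence and given no weight in choosing knockouts.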